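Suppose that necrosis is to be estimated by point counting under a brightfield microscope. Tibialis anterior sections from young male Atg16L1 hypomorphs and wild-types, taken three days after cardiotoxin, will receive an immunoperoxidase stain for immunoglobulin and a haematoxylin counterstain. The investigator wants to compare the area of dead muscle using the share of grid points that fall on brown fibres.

Brown does not always mean dead. Micrographs, so far unquantified, show extensive uptake beyond the lesion in hypomorphs but not wild-types. Despite displaced dystrophin, these fibres apparently persist, since day-6 tissue there lacks immunoglobulin and has regained sarcolemmal dystrophin.

Keep a second tally for points on brown fibres of ordinary size and outline, with peripheral nuclei and no adjacent infiltrate. Examine that zone in day-6 animals. Assign those points to necrosis only if small, centrally nucleated fibres outnumber those in uninjured mutants and embryonic myosin confirms regeneration.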